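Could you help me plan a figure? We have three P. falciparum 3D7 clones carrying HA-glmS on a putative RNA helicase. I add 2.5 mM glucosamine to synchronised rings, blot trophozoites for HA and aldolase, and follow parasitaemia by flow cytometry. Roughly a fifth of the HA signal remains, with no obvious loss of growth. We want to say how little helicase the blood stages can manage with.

Most people would divide treated by untreated HA signal and answer 20%. That assumes the cassette left helicase expression alone. If insertion tripled it, your treated parasites would hold 60% of normal. How often such shifts occur is unknown, so test your locus.

Run parental 3D7 beside the clones, with and without glucosamine, in at least three stage-matched biological replicates. Since 3D7 lacks HA, use an antibody to the helicase itself or targeted mass spectrometry. Efficiency-corrected RT-qPCR in the unedited coding region is a fallback, though only a proxy for protein.

After normalising, plot B (untreated clone/untreated 3D7), r (treated clone/untreated clone) and W = B × r, with uncertainties. W is the fraction of normal that you want. Verify that glucosamine leaves 3D7 expression and growth unchanged and that anti-HA reproduces r.

Show all four growth curves over at least three cycles. If B is high and glucosamine speeds up sluggish clones, suspect that it is relieving overexpression. If W is close to one, your question needs deeper depletion or conditional deletion.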